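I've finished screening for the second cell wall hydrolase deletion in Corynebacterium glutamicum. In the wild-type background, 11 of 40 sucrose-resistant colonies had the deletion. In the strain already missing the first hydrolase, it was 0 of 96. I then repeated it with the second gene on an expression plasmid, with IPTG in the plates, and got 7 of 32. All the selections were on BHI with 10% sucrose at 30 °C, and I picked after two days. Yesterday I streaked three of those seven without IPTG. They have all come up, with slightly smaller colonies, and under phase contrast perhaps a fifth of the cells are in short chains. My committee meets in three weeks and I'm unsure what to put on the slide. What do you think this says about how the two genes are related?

The genes probably overlap in function, but the double may still be viable. You would have expected about 26 deletions among those 96, and supplying the gene restored recovery. However, slow growth or sucrose stress could hide a viable mutant.

Growth without IPTG doesn't settle it, because those strains still carry the plasmid and these promoters commonly leak. Smaller colonies and chains fit a cell separation defect from partial or complete loss.

Before the meeting, try curing the plasmid without antibiotic or IPTG, alongside a plasmid-carrying single mutant. Confirm cured doubles by PCR, then compare growth and chaining with wild type and both singles in plain BHI. Sequence the parent and the double before and after curing, and test extra mutations for suppression by complementation. Loss from only the control, or dependence on suppressors, would support lethality, which tighter depletion could then test. Also repeat the plasmid-free selection and pick small colonies at days four to five, since two days could miss slow growers.

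For now, title the slide "Double deletion recovered only with complementation, viability under test," and show the three counts and a micrograph.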